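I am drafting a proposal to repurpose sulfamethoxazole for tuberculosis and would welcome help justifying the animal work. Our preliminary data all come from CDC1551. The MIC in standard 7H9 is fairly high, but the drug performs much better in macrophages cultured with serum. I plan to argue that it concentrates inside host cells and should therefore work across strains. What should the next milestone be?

Test a MetH-intact strain beside CDC1551 before committing to animals. Measure MICs without vitamin B12, with B12 titrated from 1 µM, and with B12 plus 1 mM L-methionine, accepting only conditions whose drug-free controls grow.

CDC1551 has defective MetH. Host B12 probably represses its backup enzyme, MetE, trapping folate, which could explain your potency without any drug accumulation. A steep MIC drop in CDC1551 alone, persisting with methionine, would support that explanation. Make activity against MetH-intact bacteria in macrophages your milestone, since your present data cannot support a claim across strains.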